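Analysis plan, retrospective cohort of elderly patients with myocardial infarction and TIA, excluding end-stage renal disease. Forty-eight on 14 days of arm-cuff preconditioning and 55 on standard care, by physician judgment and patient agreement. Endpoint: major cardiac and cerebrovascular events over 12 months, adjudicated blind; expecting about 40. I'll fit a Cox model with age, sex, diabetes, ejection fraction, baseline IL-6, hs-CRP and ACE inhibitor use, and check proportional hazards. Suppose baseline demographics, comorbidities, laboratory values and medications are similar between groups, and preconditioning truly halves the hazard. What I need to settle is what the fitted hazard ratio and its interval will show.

The precision here depends mainly on the number of events, so I start with those 40. With a halved hazard and these group sizes, I expect roughly 13 events with preconditioning and 27 with standard care. The standard error of the log hazard ratio is then about the square root of 1/13 plus 1/27, or 0.34.

Does fitting eight coefficients spoil that? Five events per coefficient is lean, and it can push the estimate slightly away from one and widen the interval. With balanced covariates, however, I would expect a standard error of roughly 0.35 to 0.38 and only a small bias, far less than the sampling noise.

I also have to consider allocation by physician judgment and patient agreement, which could favour fitter patients. Producing a halving by itself would take a strong unmeasured risk factor that was substantially imbalanced. Similar comorbidities, laboratory values and medications make that less likely, although modest confounding remains possible. Relatedly, if joining the treated group required completing 14 days, early events could be unfairly assigned to standard care. Nothing stated says that happened, and classifying patients by treatment initiation with a common time origin, or using a day-14 landmark, guards against it.

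I therefore expect a fitted hazard ratio near 0.5, with a 95% interval of roughly 0.25 to 1.0, spanning about a factor of two in either direction. The point estimate itself could easily land between 0.35 and 0.7. The chance that the interval excludes one is only about half, even though the benefit is real. The model should point to the right effect with limited precision, so I would report it as compatible with anything from a large benefit to little or none, and would not read an upper limit just above one as evidence that preconditioning fails.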